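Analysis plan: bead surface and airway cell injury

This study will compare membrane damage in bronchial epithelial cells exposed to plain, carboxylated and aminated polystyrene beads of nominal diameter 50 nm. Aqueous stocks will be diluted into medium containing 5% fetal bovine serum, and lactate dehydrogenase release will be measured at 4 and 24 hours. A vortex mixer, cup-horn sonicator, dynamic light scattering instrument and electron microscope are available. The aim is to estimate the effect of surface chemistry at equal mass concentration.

Groups will be matched on measured dispersion, even if that requires different handling. A common sonication step is unsafe to assume, because it can aggregate aminated beads in serum-containing medium while leaving the others well dispersed. Aggregates change delivery and uptake and could be mistaken for a surface effect.

1. Each stock will be sized in water. A polydispersity index (PDI) below about 0.08 will indicate that there is little to break up.

2. Each type will be diluted into exposure medium and divided. One portion will only be vortexed. The other will be sonicated for two minutes at 30 W, 20 seconds on and off. Both will be read immediately alongside bead-free medium, in three independent preparations. This is the deciding comparison.

3. Broadening or larger peaks confined to the sonicated portion will rule out sonication for that type. Poor results in both portions will prompt examination of the medium, concentration and stock. A near-zero zeta potential will not be accepted as proof that aggregation is unavoidable, since vortexed aminated beads can initially remain mostly single at that potential.

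4. We will adopt the gentlest treatment that reproducibly yields one main peak near bead size and a PDI around 0.2 or lower. Vortexing alone is the starting choice for aminated beads.

5. Electron microscopy must show mostly single beads, with only occasional pairs or triplets. Scattering rises roughly with the sixth power of diameter and so overstates rare clusters.

6. Aminated suspensions will be made immediately before dosing. All types will be sized again after 4 and 24 hours at 37°C. Aminated beads may form small aggregates over a day even without sonication, and any such drift will be reported as a possible contributor to late injury.

Support for this approach comes from a narrow set of conditions, and the mechanism is unknown. Step 2 will be repeated whenever the supplier, size, medium or sonicator setting changes.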